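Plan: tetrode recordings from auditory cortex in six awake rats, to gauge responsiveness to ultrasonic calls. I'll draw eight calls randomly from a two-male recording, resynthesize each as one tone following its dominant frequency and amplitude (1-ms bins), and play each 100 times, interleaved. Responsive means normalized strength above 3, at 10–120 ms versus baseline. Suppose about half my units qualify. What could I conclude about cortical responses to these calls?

The step I'd examine first is resynthesis, because it does more than remove noise. It also strips out harmonics, echoes and any overlapping call, and a cleaner sound might recruit neurons that the recording would not. To change your conclusion, though, it would have to account for a large share of the responders. Rat ultrasonic calls are already narrowband whistles with most of their energy in one component, so tracking frequency and amplitude every millisecond preserves the main features that drive cortex. Removing background may unmask a few weak responses, and removing harmonics may lose a few, but neither should shift the picture much.

Synthesis and playback can also add sound. Phase jumps or abrupt edges produce clicks, and an overdriven speaker can produce lower-frequency distortion. With continuous phase, the calls' own envelopes and a speaker calibrated at ordinary levels, these should be far weaker than the whistle. A microphone recording at the rat's position would confirm that.

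Repetition, besides improving your estimate, causes some adaptation, but interleaving limits this, and it would tend to lower the count. Your window comfortably captures cortical onset responses, though it may miss late responses to longer calls. With 100 trials per call and a threshold of 3, chance crossings should fall far short of half the units. The tetrodes favour active cells, and the rats are awake, so anaesthetic suppression doesn't arise.

You could therefore conclude that about half of your recorded auditory cortex units respond to at least one of these eight calls at the level played, with the resynthesized versions serving as reasonable stand-ins for the originals. That shows these calls are well represented in the sampled cortex. A larger call set might recruit more units, and a preference for calls over other ultrasonic sounds would be a separate question.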